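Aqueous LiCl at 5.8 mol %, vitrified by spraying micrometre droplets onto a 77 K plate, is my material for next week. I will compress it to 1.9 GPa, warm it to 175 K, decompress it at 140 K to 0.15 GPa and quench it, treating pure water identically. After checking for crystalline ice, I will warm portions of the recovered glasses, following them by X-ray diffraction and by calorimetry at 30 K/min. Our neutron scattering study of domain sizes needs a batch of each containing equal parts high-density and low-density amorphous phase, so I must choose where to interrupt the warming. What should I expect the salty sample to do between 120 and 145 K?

Pure water gives us the familiar expectation. This pressure treatment produces relaxed high-density amorphous ice, which on warming converts sharply to the low-density form at roughly 130 to 140 K, depending on heating rate. It releases heat, and one diffraction halo grows at the expense of another. Stopping halfway gives a mixture because there are two distinct states to mix, so we need to ask whether the solution also has two.

At 5.8 mol %, there are 94.2/5.8, or about 16, waters per LiCl. Lithium binds about four and chloride about six, leaving only six outside the first shells. Each formula unit occupies roughly half a cubic nanometre, putting ions about 0.6 to 0.7 nm apart. Almost every remaining molecule therefore touches a hydration shell, whereas the low-density phase needs an open tetrahedral network extending over several molecules. There is very little room for one.

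Could the salt segregate and free enough water? Hyperquenching should leave it dispersed, and annealing under pressure favours dense water, which accommodates ions well. Mobility returns near the glass transition, around 140 K, but at 30 K/min we cross the whole window in 50 seconds, so extensive demixing is unlikely. Crystallisation also needs that mobility and should come at higher temperatures. Slower warming during diffraction will shift relaxation downward in temperature, but is unlikely to create a sharp conversion. The real risk is mistaking a halo at an intermediate position for equal amounts of two phases, when it represents one glass of intermediate density.

We should therefore expect the salty sample to relax continuously, with a single halo drifting to lower angle, no sharp conversion exotherm, and a glass transition toward the top of the range. That is likely rather than certain, since this composition is near the crossover between behaviours and different labs' results disagree on which it follows. There will probably be no interruption temperature giving equal parts, so we should prepare the neutron batch at around 2 to 3 mol %, confirming two coexisting halos first.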